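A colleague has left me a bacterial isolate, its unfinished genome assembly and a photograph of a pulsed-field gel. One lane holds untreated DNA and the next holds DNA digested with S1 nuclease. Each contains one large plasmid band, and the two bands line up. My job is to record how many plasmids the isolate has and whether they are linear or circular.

The band is already there without S1, so it could conceal a similarly sized circle that leaves the well only after digestion. One plasmid is therefore just my minimum.

I need a separate, unique probe for each candidate replicon, hybridized to both lanes and their wells. If one marks the untreated well and the treated band, I have found a retained circle.

Even a probe marking both bands leaves topology open, because certain circles migrate undigested. I will cut once, far from the presumed ends, and look for one full-length piece (circular) or two shorter pieces (linear).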